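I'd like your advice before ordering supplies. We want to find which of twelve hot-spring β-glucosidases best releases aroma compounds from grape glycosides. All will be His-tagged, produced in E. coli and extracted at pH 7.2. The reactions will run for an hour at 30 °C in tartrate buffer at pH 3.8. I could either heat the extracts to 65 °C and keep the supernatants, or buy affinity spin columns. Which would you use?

A rushed screen could call an enzyme inactive when it had merely precipitated. Neutral, heat-enriched preparations can precipitate in acid, though this is known only from a passing observation on an archaeal reductase.

Check yours before buying. Split each heated supernatant, diluting half into your tartrate buffer at pH 3.8 and half equally at pH 7.2. After an hour at 30 °C, spin, compare pellets and supernatants by SDS-PAGE, and test the acidic supernatant on a known glucoside. Keep heating wherever the enzyme stays soluble and active. Where it pellets only in acid, try columns without heating, and switch if that preparation stays dissolved.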